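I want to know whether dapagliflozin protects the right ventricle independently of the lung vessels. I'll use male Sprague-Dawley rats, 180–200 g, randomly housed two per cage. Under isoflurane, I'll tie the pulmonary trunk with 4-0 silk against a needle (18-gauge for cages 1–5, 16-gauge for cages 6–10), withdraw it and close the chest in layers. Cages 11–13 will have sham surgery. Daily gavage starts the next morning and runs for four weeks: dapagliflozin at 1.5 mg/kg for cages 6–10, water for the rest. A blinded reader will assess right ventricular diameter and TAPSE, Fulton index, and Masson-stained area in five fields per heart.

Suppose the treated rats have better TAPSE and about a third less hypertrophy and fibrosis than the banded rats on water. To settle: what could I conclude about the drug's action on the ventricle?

Your readouts all respond to the load on the ventricle. TAPSE falls as afterload rises, while Fulton index and fibrosis increase with sustained pressure overload. Banding isolates a ventricular drug effect only if both groups face the same obstruction.

Hand tying adds some scatter, which would ordinarily fall on both groups alike. Here, though, the needle sets the opening, and needle size tracks treatment exactly. Your water controls are banded against an 18-gauge needle, about 1.27 mm across, and every treated rat against a 16-gauge, about 1.65 mm. That gives the treated rats roughly 70% more cross-sectional area. Since the gradient across a stenosis scales roughly with the inverse square of area, theirs could be around a third of the controls' at equal flow. Lower output through the tighter bands would narrow that gap, but it would remain large.

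If dapagliflozin did nothing, you would therefore still expect better TAPSE and less hypertrophy and fibrosis in cages 6–10, plausibly by a third or more. Neither the shams nor the blinded reader can separate these explanations, and adjusting for gradient afterwards is unlikely to help because the groups may barely overlap.

You could conclude nothing about the drug's action on the ventricle from this result, which the looser band could explain entirely. Use one gauge for all banded rats, confirm comparable Doppler gradients before the first dose, and randomize to drug or water after surgery. If the animals are already banded, add a concurrent comparison of drug and water at the same gauge.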